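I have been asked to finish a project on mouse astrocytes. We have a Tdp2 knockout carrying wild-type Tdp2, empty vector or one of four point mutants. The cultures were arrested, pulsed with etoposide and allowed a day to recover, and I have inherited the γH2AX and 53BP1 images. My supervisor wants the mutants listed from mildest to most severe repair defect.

What would counting these images tell me? Only how much damage the cells are signaling. One mutant could lose its foci with its DNA still broken while another keeps them, and I would list the pair backward. The second stain won't protect me, because both belong to one pathway.

So I need neutral comets on all six lines, above all on any that look recovered. I'll pilot an etoposide dose that gives clear, unsaturated tails, then collect untreated, washout and 24-hour samples with vehicle controls, in three independent experiments. Apoptotic-looking comets get their own tally.

For each experiment, E is the treated mean tail moment minus the control mean. I'll order the mutants by E(24), give E(24)/E(0) as the fraction remaining, and tie any I can't distinguish. I'll also stain fresh coverslips at that dose and check conflicts by premature chromosome condensation.

The evidence for reversed rankings is narrow, and I don't know that it extends to astrocytes. My paired samples will test that. Until then, I'm labeling the image data "foci clearance."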